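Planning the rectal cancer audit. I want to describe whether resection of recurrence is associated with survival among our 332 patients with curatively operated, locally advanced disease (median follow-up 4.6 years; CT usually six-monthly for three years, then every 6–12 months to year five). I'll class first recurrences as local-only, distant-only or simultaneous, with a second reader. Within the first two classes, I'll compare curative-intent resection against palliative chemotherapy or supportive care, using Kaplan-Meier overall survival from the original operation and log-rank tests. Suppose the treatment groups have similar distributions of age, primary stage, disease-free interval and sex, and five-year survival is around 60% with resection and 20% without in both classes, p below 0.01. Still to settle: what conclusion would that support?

Each patient's survival time begins at the original operation and first accumulates a recurrence-free period. Later relapse in the resection group could therefore create an advantage unrelated to subsequent events. However, a 40-point gap would probably require relapse to be later by a year or more, and the disease-free intervals are similarly distributed. This period raises both groups' survival figures without plausibly explaining their separation.

After recurrence, a patient must survive staging and any preoperative treatment to be counted as resected, so deaths during that wait fall into the comparison group. The wait is usually weeks to months. As a rough illustration, even if a fifth of the unresected group died in that window, excluding them would raise its five-year survival only from 20% to 25%. This could inflate the gap but is unlikely to account for it, and a landmark analysis six months after recurrence would check that.

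The larger sorting happens at the treatment decision. Fit patients with limited, resectable disease go to surgery, while those with widespread metastases, unresectable pelvic disease or frailty remain in the palliative group. Similar age, sex, primary stage and disease-free interval do not balance these features, which could explain a substantial part of the difference. That limits causal interpretation, but leaves the stated descriptive aim intact.

The result would support the conclusion that, among patients with local-only or distant-only first recurrence, curative-intent resection was associated with substantially longer overall survival, about 60% versus 20% at five years from the primary operation, in groups similar on the four measured characteristics. The report should describe these as patients selected for resection. It would not establish how much of the difference surgery caused, that unresected patients would have gained as much, or that the finding extends to simultaneous recurrence.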